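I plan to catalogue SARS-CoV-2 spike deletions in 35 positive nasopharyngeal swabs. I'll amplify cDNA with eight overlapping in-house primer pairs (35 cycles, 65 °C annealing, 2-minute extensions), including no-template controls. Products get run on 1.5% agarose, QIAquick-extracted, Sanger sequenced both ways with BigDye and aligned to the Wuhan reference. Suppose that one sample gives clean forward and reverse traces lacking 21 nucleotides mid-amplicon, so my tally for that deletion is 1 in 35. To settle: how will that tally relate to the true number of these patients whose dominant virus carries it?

The tally should equal the true number, one patient, provided that this amplicon gives readable sequence in all 35 samples.

Sanger sequencing reports the dominant template, which is exactly what I want to count. Clean traces in both directions, joining the same flanking sequences, mean that the deleted form predominates in that product. A substantial mixture with full-length sequence would give overlapping peaks beyond the deletion boundary.

Could PCR or gel extraction distort the count? Shorter products can amplify preferentially, but 21 nucleotides is only a few percent of an amplicon of roughly 500 bases or more, and 2-minute extensions allow both forms to finish. That is very unlikely to turn a minor variant into a clean dominant trace. The deletion lies away from this amplicon's primer sites, so carriers should amplify normally, and both forms will run close enough to be excised together. Other patients whose dominant virus carried it would therefore show it too. With clean no-template controls, I will record 1 of 35, about 2.9%.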